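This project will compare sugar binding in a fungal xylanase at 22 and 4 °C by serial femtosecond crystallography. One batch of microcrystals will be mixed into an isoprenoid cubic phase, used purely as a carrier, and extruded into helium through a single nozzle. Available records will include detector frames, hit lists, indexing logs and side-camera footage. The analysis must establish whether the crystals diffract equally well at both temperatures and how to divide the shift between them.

Cooling the enzyme also cools its carrier, which may change how much material lies in the beam. Warm cubic phase breaks off regularly under the pulses, while a stiffer, cold one can leave the nozzle wider and gather into lumps. Hits may roughly double while overlaps reduce the share indexed. Neither percentage will therefore be read directly as crystal quality.

**Phase.** We will verify beforehand by small-angle scattering that the loaded carrier is cubic at both temperatures. The calculations below will be dropped if it crystallizes. During collection, sharp wide-angle rings will flag solid lipid or ice. A diffuse band near 4.6 Å will establish only that the chains are fluid.

**Width.** This measurement has priority. We will average at least 50 diameters per temperature at the interaction point during exposure, because footage without pulses misses the lumps. The cold mean divided by the warm mean defines r.

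**Expected hits.** Assuming random dispersion, the warm hit fraction H gives the mean crystals per shot, λ = −ln(1 − H). The cold prediction is 1 − exp(−rλ). Support for this approximation is slight and may not transfer to our carrier or pulse conditions, so a brief cold pilot will supersede it.

**Expected indexing.** For each observed H, we will calculate the single-crystal share of hits, −(1 − H)ln(1 − H)/H. Indexing near that value will be considered consistent with crowding, subject to finding overlapping lattices among unindexed hits. A large shortfall will trigger checks for false hits and damaged crystals.

**Allocation.** Time and sample will be assigned by indexed frames per collected frame, which we expect to be higher in the cold. Where overlaps dominate, multi-lattice indexing will precede any dilution, since modelled single-crystal yield peaks near 63% hits.

**Quality.** Resolution, signal-to-noise and half-set correlation will be compared on equally sized random subsets, so that a larger dataset cannot pass for better crystals.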